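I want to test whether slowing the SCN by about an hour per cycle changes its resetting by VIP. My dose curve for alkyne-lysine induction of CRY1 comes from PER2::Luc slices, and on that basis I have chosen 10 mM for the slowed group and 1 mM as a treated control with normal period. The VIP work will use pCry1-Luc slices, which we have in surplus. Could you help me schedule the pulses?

Revisit the doses before scheduling anything. PER2::Luc modifies a CRY1 binding partner, which may blunt the response, whereas pCry1-Luc leaves PER2 native. Your slowed group could gain about two hours per cycle, and your control could gain nearly one, spoiling both the comparison and the pulse timing.

Use vehicle as the control and try 1 mM for the one-hour slowing. Evidence for this line difference is limited, so first titrate both lines with one virus batch. Then time each VIP pulse from that slice's own treated rhythm.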